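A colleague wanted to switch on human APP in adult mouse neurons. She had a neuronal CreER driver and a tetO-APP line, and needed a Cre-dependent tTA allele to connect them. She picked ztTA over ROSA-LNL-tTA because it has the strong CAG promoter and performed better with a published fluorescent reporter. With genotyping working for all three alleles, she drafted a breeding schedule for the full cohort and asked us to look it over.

Start with ROSA-LNL-tTA instead, and test the complete cross before expanding. With neuronal CreER and tetO-APP, expect it to give two to three times endogenous APP, whereas ztTA can give no detectable transgene. Promoter strength and reporter performance cannot guarantee that every step works in a new combination. Induce about four triples, then blot cortex two weeks later with human-specific 6E10, alongside untreated triples, nontransgenic mice and a known positive lysate. The evidence against ztTA is narrow, so let that blot decide, and treat zero expression as a real possibility.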